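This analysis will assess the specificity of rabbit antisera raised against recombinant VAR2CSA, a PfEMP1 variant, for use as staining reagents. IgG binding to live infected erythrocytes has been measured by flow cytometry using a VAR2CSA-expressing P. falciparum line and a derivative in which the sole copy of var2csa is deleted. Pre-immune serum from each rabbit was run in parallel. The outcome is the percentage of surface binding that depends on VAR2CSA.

The control parasite has no gene for the antigen of interest, so it cannot display any residual VAR2CSA. Baseline correction becomes an issue when expression is merely turned down, as in var promoter knock-downs, where leftover PfEMP1 appears to account for part of the remaining binding. Because that cannot happen with this deletion, we will compare the untreated lines directly, without protease stripping.

1. We will subtract uninfected-cell geometric mean fluorescence from the infected-cell value in each well.
2. We will include antisera whose parental signal exceeds the pre-immune mean by more than three standard deviations.
3. We will subtract each rabbit's pre-immune signal on the corresponding line, obtaining P for the parent and D for the deletion line.
4. We will report 100 × (P − D)/P as VAR2CSA-dependent binding, together with its spread across any replicates.

The balance, 100 × D/P, will be described as VAR2CSA-independent. It could include cross-reaction with other PfEMP1 variants expressed by the deletion line, and we will not assign it to a particular protein.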